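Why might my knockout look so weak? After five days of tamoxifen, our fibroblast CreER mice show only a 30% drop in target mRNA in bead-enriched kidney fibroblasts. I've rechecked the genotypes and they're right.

My first suspicion is the bead preparation. Enriched kidney fibroblasts often carry tubular, endothelial and immune cells, and if those express your target, they can mask a good knockout. The beads may also capture fibroblasts that your driver misses. Check purity by flow, then sort PDGFRα- or PDGFRβ-positive cells, excluding CD45, CD31 and EpCAM, ideally with a Cre reporter.

Incomplete recombination comes next. Try 75 to 100 mg/kg of fully dissolved tamoxifen daily for five days, adding a second course or two to four weeks of tamoxifen chow if you already use that dose. Wait one to two weeks before harvesting.

The third possibility is that your qPCR detects a stable transcript lacking the floxed exon. Check this today, and if neither primer sits inside the deleted region, rerun your existing cDNA with one that does.

The most informative experiment is genomic qPCR for the floxed exon in bead-enriched and sorted cells, against tamoxifen-treated Cre-negative littermates. Strong deletion only after sorting means dilution by other cells, weak deletion in both means poor induction or driver coverage, and strong deletion in both points to the RNA assay or timing. A reporter alone can mislead, as it often recombines more readily than the target. If deletion stays poor, move to flox/null mice or another driver.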